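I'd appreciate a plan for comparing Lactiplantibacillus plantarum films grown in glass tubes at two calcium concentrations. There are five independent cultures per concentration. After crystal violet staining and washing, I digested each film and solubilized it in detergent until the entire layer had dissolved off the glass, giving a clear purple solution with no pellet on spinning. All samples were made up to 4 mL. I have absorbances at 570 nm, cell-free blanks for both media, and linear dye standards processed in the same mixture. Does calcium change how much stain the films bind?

Your existing readings can answer that. The thing to consider in such assays is whether all the bound dye reached the solution. When ethanol is poured off a film that remains attached, a treatment-dependent share of the stain can stay with it, and the tubes need another elution with 10% acetic acid. You dissolved the entire layer and had no pellet, so no film remains to hold dye back. The standard calculation applies.

Subtract the appropriate cell-free blank from each reading and confirm that the result falls within your standards. Multiply by any dilution factor and by 4 mL, then divide by the calibration slope. With the slope expressed as absorbance per µg/mL, this gives micrograms of dye per tube.

Plot the five values at each calcium concentration and compare them with Welch's t test, reporting the difference and its 95% confidence interval. A wide interval spanning zero leaves the question open. Any difference you find concerns bound stain, which can reflect cells, matrix or both.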